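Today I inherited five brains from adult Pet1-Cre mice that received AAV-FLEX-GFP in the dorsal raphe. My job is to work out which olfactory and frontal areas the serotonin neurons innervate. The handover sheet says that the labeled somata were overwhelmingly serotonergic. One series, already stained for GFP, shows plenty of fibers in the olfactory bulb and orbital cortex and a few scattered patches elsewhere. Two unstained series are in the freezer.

I should co-stain a spare series for GFP, serotonin transporter and serotonin, covering every candidate field. Those reassuring somata cannot vouch for individual axons, because even FLEX can switch on without Cre in neighboring non-serotonergic neurons. Its leak rate is poorly documented, so I need to look in these brains. I will step through confocal planes and accept green fibers only where either marker travels with them. Only fields confirmed that way go on my map, however interesting the scattered patches look. I will log the remaining fibers as unconfirmed.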